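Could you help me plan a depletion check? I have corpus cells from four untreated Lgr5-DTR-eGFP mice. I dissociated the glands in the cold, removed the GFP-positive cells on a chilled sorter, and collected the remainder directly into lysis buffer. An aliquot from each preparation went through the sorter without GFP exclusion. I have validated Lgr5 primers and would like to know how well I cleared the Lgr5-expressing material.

Run Lgr5 qPCR on each depleted fraction against its own mock-sorted aliquot. That paired comparison answers your question.

Lgr5 can mislead when chief cells are killed over several days in a living mouse. Survivors then appear to increase it in response to stromal Rspo3, sometimes erasing the decrease entirely, and ablation must be judged by counting GIF-stained cells. Evidence for that is limited and mixed across labs, so check both markers if you move to toxin dosing. Your cells came from untreated animals and went cold from sorter to lysis. They had no period in an injured niche in which to compensate.

Proceed normally:

1. Extract and reverse-transcribe paired samples together, using equal RNA inputs.
2. Include no-template and no-reverse-transcriptase controls.
3. Normalize Lgr5 to stable reference genes, then subtract the mock sample's ΔCt from the depleted sample's ΔCt.
4. Report the remaining relative expression as 2^(−ΔΔCt) for each mouse.

A large drop supports good clearance. If substantial signal remains, inspect your gate for dim GFP cells.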